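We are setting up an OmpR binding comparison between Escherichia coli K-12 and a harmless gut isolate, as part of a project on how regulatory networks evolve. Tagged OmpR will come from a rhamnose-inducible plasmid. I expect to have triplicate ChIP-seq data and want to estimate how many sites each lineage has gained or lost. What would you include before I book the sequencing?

Book enough capacity for each strain at two rhamnose concentrations, one low and one higher. Shared sites can masquerade as gains or losses under weak induction alone. This is established for inducible CovR in group B Streptococcus and is worth testing for OmpR.

Include no-tag and no-inducer controls, and take samples for Western blots and Phos-tag gels. Unequal phosphorylation can conceal sites in either strain, although a shortfall could also reflect protein abundance or pull-down efficiency.

Skip the peak totals and compare enrichment at matching sites, analyzing promoters apart from the rest. Anything clearing a common threshold in each strain, at either concentration, is shared. Leave weak signals undecided, and weigh phosphorylation, missing genes and sequence changes before claiming a gain or loss.

Published results on phosphorylation and binding vary by lab, so pilot both concentrations with replicate ChIP-qPCR at sequence-identical sites, including weak ones and an unbound locus. If abundance, phosphorylation and enrichment all agree, one concentration will do. If abundance differs, equalize it and repeat. Otherwise, sequence both.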